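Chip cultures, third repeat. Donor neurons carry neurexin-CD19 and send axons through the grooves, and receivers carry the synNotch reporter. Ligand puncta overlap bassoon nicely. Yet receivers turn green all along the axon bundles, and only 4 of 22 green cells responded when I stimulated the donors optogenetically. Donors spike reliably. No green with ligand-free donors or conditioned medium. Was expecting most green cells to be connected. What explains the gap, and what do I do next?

My best bet is that neurexin-CD19 on axon shafts activates synNotch at nonsynaptic contacts. In flies, neurexin fusions can label non-partners despite active-zone enrichment, though evidence is mixed and my cultures need their own test. Bassoon overlap doesn't exclude a diffuse surface pool, and the controls only establish that ligand contact is needed. I may also be missing weak or silent synapses, especially with calcium imaging.

Next I'll stain live for surface CD19, then fix for bassoon and Homer. Green cells lacking paired donor synapses would support contact labeling, but shaft ligand alone can't settle it. I'll also patch green cells and unlabeled neighbors at minus 70 and plus 40 mV, with inhibition blocked, to catch small AMPA and NMDA-only responses.

If green cells are unconnected, I'll compare synaptobrevin and syndecan fusions, which can be more selective in flies, choosing by whether they spare receivers that touch donor axons without responding. I'll also try threefold and tenfold less ligand vector and induce expression after synapses form. Failing that, I'll treat green as contact and establish connectivity by recording.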